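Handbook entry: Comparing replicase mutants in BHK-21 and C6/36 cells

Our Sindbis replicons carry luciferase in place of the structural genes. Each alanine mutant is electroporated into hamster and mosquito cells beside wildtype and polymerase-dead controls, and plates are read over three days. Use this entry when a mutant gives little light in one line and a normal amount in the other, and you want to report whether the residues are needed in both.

1. Save input transcript, and harvest RNA at 4, 12, 24, 48 and 72 hours. Wildtype revertants can dominate within two or three days without spreading, and luciferase cannot distinguish them from mutant.
2. Sequence the input and every sample with signal, above all from the line that looks normal. This is the decisive step. Use DNase before RT-PCR, with a control lacking reverse transcriptase, because leftover template reads as mutant.
3. At each altered base, divide wildtype peak height by total peak height. Automatic calls conceal mixtures, and even traces can miss variants below 10 to 20 percent.
4. Confirm that RNA clearly exceeds the polymerase-dead level. Otherwise, sequence later samples or the negative strand, because residual input masks revertants.
5. Record a rising wildtype share as reversion, meaning the substitutions are costly here too. Exclude those readings from fitness estimates, and repeat from a fresh, verified clone to check for contamination.
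6. If the alanines persist, sequence the whole replicon for compensatory changes. Report tolerance only with stable sequence and normal early kinetics.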